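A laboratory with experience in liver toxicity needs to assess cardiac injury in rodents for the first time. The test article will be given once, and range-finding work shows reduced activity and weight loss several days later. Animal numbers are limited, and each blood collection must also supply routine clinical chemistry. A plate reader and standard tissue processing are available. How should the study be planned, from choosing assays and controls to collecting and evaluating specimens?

I would pair serial cardiac troponin I with histology, sampling mainly while animals still look well. Troponin can peak and clear before signs appear, even though damage persists.

- Choose a high-sensitivity ELISA validated for your species, and check dilution linearity and spike recovery. Add CK and AST to the chemistry to flag muscle injury.
- Use about six animals per group, with vehicle controls and two or three doses. Rats make repeated bleeding easier.
- Include three positive controls given isoproterenol, piloting around 0.5 to 4 mg/kg subcutaneously in rats. Bleed at 2 to 4 hours and collect hearts at 24 to 48 hours.
- Sample before dosing, at about 24 and 48 hours, and at necropsy when signs emerge, with humane endpoints set beforehand. Add 6 to 8 hours if possible. How long troponin stays raised varies between laboratories and compounds, so check these times in a few animals first.
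- Keep survival bleeds within 10% of blood volume over two weeks. Budget for chemistry plus duplicate wells, staggering subgroups if necessary. Mice usually require terminal cohorts.
- Avoid cardiac puncture, which can contaminate samples with troponin. Separate serum promptly and freeze aliquots at −80°C.
- Weigh hearts, save a little ventricle in glutaraldehyde, and fix the rest in buffered formalin. Examine both ventricles, septum and atria by H&E, adding trichrome for later fibrosis. Keep skeletal muscle, liver and kidney too.

Compare each animal's peak troponin with concurrent controls and blinded lesion scores. Normal H&E should not overrule raised troponin, so send the saved tissue for electron microscopy if they disagree. If both are negative but signs persist, arrange echocardiography, since dysfunction can occur without necrosis.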